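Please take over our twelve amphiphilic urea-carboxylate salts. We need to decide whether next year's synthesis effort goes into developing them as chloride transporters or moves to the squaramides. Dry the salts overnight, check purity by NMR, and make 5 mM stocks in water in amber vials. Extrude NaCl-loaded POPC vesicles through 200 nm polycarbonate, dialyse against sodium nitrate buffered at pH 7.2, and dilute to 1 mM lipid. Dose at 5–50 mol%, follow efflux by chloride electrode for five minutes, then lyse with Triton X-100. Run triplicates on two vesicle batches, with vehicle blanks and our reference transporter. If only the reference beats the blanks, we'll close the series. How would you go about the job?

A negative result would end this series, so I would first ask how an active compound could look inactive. Your reference and Triton lysis establish that the vesicles and electrode work, nitrate supplies an exchange partner, and detergent-like leakage would give a false positive. What remains untested is whether the salts reach the bilayer at all.

What form will they take at 5 mM in water? They are amphiphiles whose ureas can bind their neighbours' carboxylates, so an apparently dissolved stock may consist largely of aggregates. If those come apart slowly, little compound will enter the membrane during a five-minute run, even at 50 mol%. Twelve related salts could then give twelve flat traces because of one shared choice of solvent, and neither NMR purity nor a second vesicle batch would reveal it. DMSO solvates the hydrophobic parts and competes for the urea hydrogens, so it is more likely to deliver separate molecules. Stock solvent does not matter in every assay, but the comparison is cheap beside a year of synthesis.

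I would make one change and dose every salt from a 5 mM DMSO stock as well as from water, with no predilution in buffer. For 5 mL of vesicles, 100 µL gives 10 mol%, and I would work upwards until matched DMSO blanks begin to leak. Transport from either stock keeps the series open, and I would close it only if both stay at blank levels.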